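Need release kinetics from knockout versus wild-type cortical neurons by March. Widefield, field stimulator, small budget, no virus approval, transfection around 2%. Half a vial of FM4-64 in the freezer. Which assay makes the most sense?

Use FM4-64 destaining. It labels boutons without transfection, suits your rig, and half a vial should go a long way. Test the old stock on a wild-type coverslip first.

At 14 to 21 days in vitro, load with 10 µM dye using 600 pulses at 10 Hz, and leave it on for another minute to catch late endocytosis. Wash for ten minutes in low-calcium saline, then restore 2 mM calcium. Include 10 µM CNQX and 50 µM APV throughout to prevent recurrent activity.

Keep a dye scavenger (1 mM Captisol or Advasep-7) flowing from the wash through every train. FM4-64 leaves membranes slowly and can be retrieved before escaping, making release look slower. Evidence on this is mixed, so pilot with and without scavenger. With it, the faster-dissociating FM2-10 should destain no faster than FM4-64.

Image every two seconds with dim green excitation and a long-pass red filter. Record a two minute baseline, destain with 1,200 pulses at 10 Hz, then give further trains to establish the unreleasable background. Subtract that and compare half-times, reporting loading separately. Run an unstimulated coverslip to measure bleaching.

Aim for three or four coverslips per genotype from at least four independent littermate preparations, analysed blind, with preparation as your replicate. Book the matings now, since they will probably set your schedule.

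If you need endocytosis rates or responses to short bursts, transfect vGlut1-pHluorin. Even 2% is workable because each axon makes many boutons. For millisecond kinetics, borrow a patch rig.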